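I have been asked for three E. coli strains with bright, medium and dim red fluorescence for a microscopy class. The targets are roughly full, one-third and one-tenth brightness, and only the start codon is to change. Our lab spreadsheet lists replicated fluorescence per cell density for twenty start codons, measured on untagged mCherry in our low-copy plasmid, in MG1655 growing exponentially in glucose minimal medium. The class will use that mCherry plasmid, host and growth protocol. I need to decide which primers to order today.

A measured start-codon strength belongs to the codon and its gene together. Put the codon on another gene and its strength can shift severalfold or change rank, even with the same promoter, ribosome-binding site and spacer, and even among the common starts. The likely reasons are that the coding region changes how the mRNA folds and may supply other starts nearby.

So if I were taking these numbers to some enzyme, I would randomize all three positions of that enzyme's start and screen colonies for the output I wanted.

Am I taking them anywhere? The spreadsheet was measured on untagged mCherry, and the class will use untagged mCherry in the same plasmid, host and medium. Each transcript will be identical to one already measured. Whatever folding or neighboring starts contribute is already in the numbers. A library would repeat work we have done, so I will choose from the spreadsheet.

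1. I will keep the standard start for the bright strain and divide the other background-corrected values by its value.
2. I will pick the codons closest to 0.33 and 0.10, favoring those whose replicates agree and lie well above background.
3. I will order a mutagenic primer pair for each, make the substitutions, and sequence the plasmids to confirm that nothing else changed.
4. I will transform MG1655 and grow three cultures of each strain by the usual protocol, alongside an empty-vector control.
5. I will divide fluorescence by cell density, subtract the control's value, and compare the ratios with the spreadsheet as a routine check on the builds.
6. I will view all three strains at one exposure on the class microscope to make sure that students can tell them apart, and then freeze stocks.

Today's order is just two primer pairs.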